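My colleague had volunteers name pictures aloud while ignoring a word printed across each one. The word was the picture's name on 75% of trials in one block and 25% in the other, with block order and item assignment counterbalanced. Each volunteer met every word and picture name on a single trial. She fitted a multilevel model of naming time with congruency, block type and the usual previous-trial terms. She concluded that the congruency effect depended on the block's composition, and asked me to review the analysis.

Such patterns can arise when a few words recur, because each retrieves its last response, even from several trials back, and helpful matches favour congruent trials in mostly congruent blocks. Previous-trial terms miss this. Findings vary between laboratories, so with recurring words you should check by adding a response-match covariate.

Here, however, no volunteer saw a word twice, so there was no earlier occurrence to retrieve or code. Her model is appropriate. She should report the congruency-by-block interaction with its confidence interval, as planned.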